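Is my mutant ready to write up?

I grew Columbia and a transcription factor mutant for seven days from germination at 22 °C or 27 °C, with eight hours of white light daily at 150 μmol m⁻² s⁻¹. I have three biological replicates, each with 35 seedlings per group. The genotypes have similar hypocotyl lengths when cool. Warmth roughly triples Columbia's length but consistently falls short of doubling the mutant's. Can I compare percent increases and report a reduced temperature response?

A quick verdict that your light is too bright would throw away a sound experiment. That concern applies to seedlings warmed from germination in continuous light or long days. There, at around 100 μmol m⁻² s⁻¹, the photoreceptor CRY1 suppresses so much of the wild-type response that defects become hard to see. Such assays need dimming to about 10, or four cool days before warming.

Your seedlings had sixteen-hour nights. In short days, Columbia can respond strongly from germination even at 150, and its tripling shows that it does so in your cabinet. Go ahead with your comparison.

For each genotype in each replicate, subtract the mean length at 22 °C from that at 27 °C, divide by the 22 °C mean and multiply by 100. Divide the mutant's percentage by Columbia's, and show the spread across replicates alongside the absolute lengths. Because the cool lengths match, a taller baseline cannot explain the smaller percentage. You can report a reduced response, stating the day length, intensity and schedule you used.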